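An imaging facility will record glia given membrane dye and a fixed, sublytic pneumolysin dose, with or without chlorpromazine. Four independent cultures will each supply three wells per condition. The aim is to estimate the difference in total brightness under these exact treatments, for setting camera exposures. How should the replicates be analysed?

Model answer: Two agents that disturb membranes are being combined, and such pairs can injure cells that withstand either singly. Chlorpromazine does increase cytotoxicity at higher pneumolysin doses, and ceases to reduce uptake, possibly because injury admits dye. That misleads anyone who takes brightness as evidence of a particular endocytic route.

The facility, however, wants brightness itself. The camera must accommodate the light however the dye gets in, so any contribution from injury belongs in the estimate. Lowering the toxin dose would characterize samples that it does not intend to image.

An ordinary paired analysis is appropriate. Average the three wells for each condition, calculate the difference within each culture, and report the mean and confidence interval with n = 4. Set exposures so that the brightest wells remain below saturation.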